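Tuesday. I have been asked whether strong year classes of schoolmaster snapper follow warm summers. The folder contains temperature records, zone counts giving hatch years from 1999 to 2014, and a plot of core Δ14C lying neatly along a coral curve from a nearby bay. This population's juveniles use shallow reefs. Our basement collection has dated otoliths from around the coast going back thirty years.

I need the calendar years right before touching temperature. If that coral reads above our fish, the matching hatch years are too late, and I would pair cohorts with the wrong summers. Neither its neat fit nor runoff into the bay tells me the sign. I'll mill 25 to 30 archived adult edges and regress Δ14C on formation midpoint. Coral minus edge values, divided by the annual decline, will tell me how late the dates run. Then I'll recheck the cores against my line and see whether any temperature relationship survives a one-year shift.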